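Scramble a trained neural network's connections, watch its accuracy collapse, and you might declare that learned wiring was everything. Yet an untrained simulation with the right balance of excitation and inhibition can perform almost as well. Scrambling probably destabilizes the activity, besides erasing what was learned.

Now take gB, a herpes surface protein. Structural biologists insert helix-breaking prolines to stop it snapping into its final shape. They lose its native starting shape too, probably because both contain a straight central helix. The mechanisms differ, but each intervention destroys something that was meant to survive.

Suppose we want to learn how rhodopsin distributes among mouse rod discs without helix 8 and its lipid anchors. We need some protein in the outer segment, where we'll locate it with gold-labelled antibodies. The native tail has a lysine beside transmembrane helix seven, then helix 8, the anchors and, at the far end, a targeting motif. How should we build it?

We too are removing something with close neighbours, and if a neighbour goes with it, we'll misread the damage. You might cut at the membrane and attach the motif. That would be our scramble, or our proline. What should have survived is the seating of helix seven, which probably relies on the lysine's positive charge. The protein would stay in the endoplasmic reticulum, and you'd conclude that the motif is useless without helix 8.

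Unlike the modellers, we needn't start afresh, because we can put back the missing piece. No analogy tells you this, but in rhodopsin one lysine plus the motif restores partial export, while neither does alone. So build four versions: bare cut, lysine, motif, and both. Tag the N-terminus, since a fluorescent protein at the cut may conceal retention. Confirm exit by endoglycosidase H resistance, and take the version with both to the microscope.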